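**Check mpeg1.1:GFP sorts before calling them macrophages**

Sorting GFP-positive cells from whole mpeg1.1:GFP zebrafish larvae at five days post-fertilization collects more than macrophages. The pool includes cells with neutrophil, metaphocyte, dendritic-like and NK-like markers, plus unidentified cells expressing skin and collagen genes. Treating its bulk RNA-seq profile as pure macrophage expression would credit macrophages with other cells' transcripts, and a shift in composition could look like gene regulation.

The other immune cells show *mpeg1.1* RNA, so they likely make GFP themselves. However, some cells, especially neutrophils and skin/collagen cells, may enter through autofluorescence, doublets or attached macrophage fragments, carrying RNA picked up from elsewhere. The contaminating share isn't established, so measure it before making bulk libraries.

1. Put sorted cells from each condition on slides. Run HCR in situ hybridization for a macrophage marker, such as *mfap4*. In another color, pool probes for *mpx* (neutrophils), *cldnh* (metaphocytes), *hepacam2* (dendritic-like), *eomesa* and *gata3* (NK-like), and *col1a2* (skin/collagen). Confirm each probe in intact larvae, and include a no-probe slide.
2. Count cells carrying only the macrophage marker. This estimates purity but doesn't explain contamination. If every condition meets your preset target, such as 95%, proceed. Otherwise, go to step 3.
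3. First try crossing in a second macrophage reporter, such as red *mfap4*, and collecting live, double-positive singlets. If possible, exclude neutrophils with a third color. Whether this improves purity or loses macrophage subsets isn't established, so repeat the marker counts and look for macrophages left in the GFP-only fraction.
4. Keep the same gates across replicates and monitor the same markers in the finished libraries.

Single-cell RNA-seq is a workable alternative, though it isn't established as better than a refined sort. Assign identities by markers afterwards, and confirm the cells of interest by HCR.

The mixture occurs in whole-larva sorts of the gl22 line at five days, and the reporter also appears to label some of these cell types in four-day larvae and adults. Its extent in sorts from other lines, ages or dissected tissues isn't established, nor is the size of its effect on bulk profiles. One exception is that GFP-positive cells inside larval neuromasts an hour after neomycin injury carry macrophage markers and lack *eomesa* and *hepacam2*, although the absence of neutrophils and metaphocytes there isn't established.

Sort on GFP alone if you are enriching for single-cell sequencing or studying the whole GFP-positive pool. If you need a macrophage-specific bulk profile, sequence only a sort that passes the marker check. If none passes, switch to single-cell sequencing or report the libraries as a mixed GFP-positive population.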